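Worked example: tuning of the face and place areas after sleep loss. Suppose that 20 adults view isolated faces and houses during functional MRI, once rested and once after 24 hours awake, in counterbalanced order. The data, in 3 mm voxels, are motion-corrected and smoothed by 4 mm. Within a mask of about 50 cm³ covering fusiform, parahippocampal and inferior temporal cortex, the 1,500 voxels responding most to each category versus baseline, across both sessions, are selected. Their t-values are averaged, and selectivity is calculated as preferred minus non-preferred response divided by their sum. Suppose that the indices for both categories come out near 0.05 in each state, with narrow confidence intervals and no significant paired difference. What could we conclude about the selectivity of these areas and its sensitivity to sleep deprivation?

Consider what a face-selective neuron experiences during this scan. It fires strongly to faces and weakly to houses, while many neurons elsewhere in the mask respond well to either picture. After a sleepless night, its input may also fade for seconds at a time as the participant lapses or closes their eyes. Such lapses could weaken responses and add noise, which matters because t-values depend on noise as well as amplitude. However, they can't explain an index of 0.05 in rested people.

The larger question is whose signal gets averaged with that neuron's. A voxel cutoff is always somewhat arbitrary, and it would matter little if it stayed within the selective patch. Here each voxel is 27 mm³, so 1,500 voxels occupy 40.5 cm³, or 81% of your mask. The mask holds only about 1,850 voxels, so the face and house sets must share at least 1,150, over three quarters of each. The face and place areas occupy roughly a few cubic centimetres each, and ranking against baseline favors general visual responsiveness anyway.

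Our neuron is therefore pooled with house-preferring cells and a great deal of weakly selective cortex, in both sets. If the sets were identical, the two indices would be equal and opposite. With this much overlap, small positive values for both are just what you'd expect even with sharply tuned patches. A substantial loss of tuning in those patches would barely move the average, and narrow intervals only show that the mixture was measured precisely.

You can conclude that this broad territory responds about equally to faces and houses in both states, but neither that the face and place areas are poorly selective nor that their tuning withstands sleep loss. I'd define each area per participant with a faces-versus-houses contrast in independent runs, balanced across states, keeping roughly 20 to 100 voxels. Then compare percent signal change in held-out data across several region sizes, excluding lapses where you can identify them.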